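Less than one pH unit can separate a promising tablet from a disappointing one. I have been reading about drugs dispersed in an acid-resistant polymer, which can beat the crystalline form in standard intestinal test fluid but merely match it in slightly more acidic fluid. Slow release probably allows crystals to form.

My microbiology reading has the reverse error. Soil strains screened on succinate for iron-capturing compounds can be dismissed although they produce plenty on glucose. In both, performance under one recipe gets mistaken for a property of the candidate.

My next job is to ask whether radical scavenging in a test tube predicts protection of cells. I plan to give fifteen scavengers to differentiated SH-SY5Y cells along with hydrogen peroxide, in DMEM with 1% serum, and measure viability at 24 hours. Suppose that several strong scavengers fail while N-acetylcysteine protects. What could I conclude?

I too would be scoring a mixed collection under one recipe, which may flatter some members and stifle others. My medium is the counterpart of the test fluid and the succinate. False negatives could persuade me that those scavengers cannot protect cells, and distort the correlation I am after.

DMEM with 1% serum does hide protection by carnosic acid, which emerges in Neurobasal without pretreatment. That is just one compound, with no known explanation, but N-acetylcysteine works in both media and so cannot vouch for my other results. I could write only "no protection detected in this medium at this injury level".

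To say more, I will repeat the panel in cells moved a day earlier to serum-free Neurobasal-A with 0.4% antioxidant-free B27. I will match injury by titrating peroxide, include 5 µM carnosic acid, and examine the correlation separately in each medium.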